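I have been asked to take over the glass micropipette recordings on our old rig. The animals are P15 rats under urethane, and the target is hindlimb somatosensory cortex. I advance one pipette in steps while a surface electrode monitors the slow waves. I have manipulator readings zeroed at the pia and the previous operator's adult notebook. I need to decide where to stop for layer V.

Most people would advance until the waves are most negative, as in adults. Here that would take me to layer VI. At P14–16, delta reverses gradually around 750–900 µm (layers IV–V), compared with about 400 µm in adults. Scaling the notebook's depths down would not help, because layer thickness is already adult-like and the difference comes from immature middle-layer synaptic currents. I will map polarity against a neck reference, look for layer V just below the broad minimum, and mark the site for histology, since the evidence for these depths is thin.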